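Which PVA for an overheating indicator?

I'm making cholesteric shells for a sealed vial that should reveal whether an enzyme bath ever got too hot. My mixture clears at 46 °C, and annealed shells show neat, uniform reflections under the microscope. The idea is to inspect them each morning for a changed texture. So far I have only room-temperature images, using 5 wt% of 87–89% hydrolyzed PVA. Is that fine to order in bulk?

Order a 99+% hydrolyzed grade, around 85–124 kg/mol, and try it before buying much. Your indicator has to go isotropic and come back before anyone reads it. That return is where your present recipe is vulnerable: shells can look healthy while hot, then pop within seconds as cholesteric order reappears. You could find only debris in the morning.

Make a 5 wt% solution at 90–95 °C, let it cool, and use it for both the cores and the surrounding liquid. Produce and anneal the shells below 46 °C. After overheating, they should be whole but show an irregular fan texture, which relaxes very slowly and could serve as your signal.

This grade should also give a cleaner threshold. Your current PVA starts changing the anchoring, and hence the texture, about 1.5 K before clearing, whereas 99+% holds it tangential all the way.

Support for this is qualitative and covers only related short-pitch mixtures, so yours may differ. Count a few shells, film them through heating and cooling, and recount. Check that the fans last overnight, and don't assume the vials are reusable.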